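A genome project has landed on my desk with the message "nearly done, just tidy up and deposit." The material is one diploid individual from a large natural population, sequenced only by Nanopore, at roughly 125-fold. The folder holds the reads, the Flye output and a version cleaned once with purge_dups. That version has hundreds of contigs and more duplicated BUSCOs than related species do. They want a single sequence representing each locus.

A quick tidy-up would deposit alleles as extra genes and preserve breaks that these reads could probably cross. Dissimilar haplotypes split the assembly graph, which explains both symptoms. Harsher purging would only delete sequence, and scaffolding would link pieces built from that same tangled graph. I want the assembler to see just one allele at those loci.

First, can I afford that? Half my depth is about 60-fold, which is enough, and nobody needs phased haplotypes, so a mosaic will do.

I'll start a table of assembly size, contig N50, BUSCO completeness and BUSCO duplication. Next I'll have purge_dups mark the haplotigs. I'll run LAST and last-split against the entire assembly, because with the haplotigs missing, their reads would simply land on the other allele.

Reads belonging to haplotigs get set aside. All the others stay, whether they aligned or not. A split read goes if most of its aligned bases lie in haplotigs, a plausible rule that hasn't been tested. Then comes the essential part, a completely new Flye assembly from the survivors.

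I'll keep going around, saving and scoring each build, until purge_dups marks nothing. Each time I must look at the depth histogram and revise the thresholds, or I could throw away good regions that my own filtering reduced to half depth.

Where I stop doesn't decide what I deposit. I'll take whichever row offers the best compromise between contiguity and duplication, ruling out appreciable drops in completeness. The draft and close relatives, scored identically, are my yardsticks.

Finally I'll polish and remap all the original reads. Depth should be mostly full, allowing for hemizygous sex-specific sequence and alleles too divergent to map. Experience with this procedure is narrow, so I'll claim a gain only if it outperforms the cleaned version I inherited.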